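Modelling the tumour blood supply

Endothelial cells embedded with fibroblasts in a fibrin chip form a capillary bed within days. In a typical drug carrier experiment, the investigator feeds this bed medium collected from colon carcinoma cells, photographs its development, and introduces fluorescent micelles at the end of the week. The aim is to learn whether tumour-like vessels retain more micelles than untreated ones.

These vessels must still conduct fluid after a week, which limits the dose. Half or more conditioned medium boosts tumour markers but deforms networks until flow is undependable. Feed about one-third from 48 hours, having removed supplemental VEGF and FGF at 24 hours, the schedule on which this fraction works. Pilot retaining both factors as well, with and without conditioning, since some laboratories obtain perfusable untreated beds that way. The limit is approximate and thinly documented, so confirm each preparation by passing 70 kDa dextran through the chip on day seven.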